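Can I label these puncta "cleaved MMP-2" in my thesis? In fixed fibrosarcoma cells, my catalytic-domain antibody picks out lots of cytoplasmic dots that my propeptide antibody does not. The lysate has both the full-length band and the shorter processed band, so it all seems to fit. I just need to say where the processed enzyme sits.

Dots like these can appear even in cells with no detectable cleaved protein, possibly because folding or a partner covers the precursor epitope. Your blot unfolds everything, so it cannot exclude that. First find cells showing only proMMP-2 on a reducing blot, then stain and image them identically with both antibodies. If they show the same mismatch, or you cannot find such cells, say that the dots could hold cleaved enzyme, masked precursor, or both. If the mismatch accompanies only cleavage, your label gains support, and you should confirm it by blotting isolated vesicles.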